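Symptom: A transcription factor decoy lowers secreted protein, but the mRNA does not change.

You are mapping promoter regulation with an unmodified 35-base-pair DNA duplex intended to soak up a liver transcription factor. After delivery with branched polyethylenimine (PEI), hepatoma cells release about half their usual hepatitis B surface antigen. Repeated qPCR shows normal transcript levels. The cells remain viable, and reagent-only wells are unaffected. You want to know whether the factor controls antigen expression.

Likely cause: The particle formed by PEI and short DNA can suppress surface antigen secretion by this much, even when the duplex is unrelated to any target. RNA and intracellular antigen can remain normal. Interference with antigen particle assembly or release has been suggested but is unproven.

Test: Prepare an unmodified 35-base-pair duplex lacking the binding site, and complex it at the decoy's dose and PEI-to-DNA mass ratio. Run both across a dilution series with untreated wells. This control is essential, because free polymer, free duplex and plasmid complexes all fail to reveal the effect. Its size is poorly established across cell lines, so rely on your own measurement.

Interpretation: The effect attributable to the binding site is 1 − (decoy signal / control duplex signal), assuming that the two effects multiply. Report each against untreated cells as well. Equal suppression provides no evidence that the factor regulates expression.

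Remedy: Move to a carrier with which the control duplex leaves secretion near normal, and verify entry using fluorescent DNA. A true transcriptional effect should persist there and lower the mRNA.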